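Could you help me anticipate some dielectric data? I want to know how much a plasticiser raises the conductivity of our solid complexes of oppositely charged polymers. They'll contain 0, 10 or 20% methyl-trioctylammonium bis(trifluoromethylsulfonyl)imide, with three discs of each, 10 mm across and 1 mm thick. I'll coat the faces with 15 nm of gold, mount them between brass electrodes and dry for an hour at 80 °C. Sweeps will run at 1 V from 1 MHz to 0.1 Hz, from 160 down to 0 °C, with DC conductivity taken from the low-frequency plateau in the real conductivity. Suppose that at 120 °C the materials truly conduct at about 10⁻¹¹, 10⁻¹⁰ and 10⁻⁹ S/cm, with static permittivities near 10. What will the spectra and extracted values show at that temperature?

The first thing to check is whether the plateaus fall inside your window. Conduction overtakes the capacitive response below f = σ/(2πε₀ε), which for a permittivity of 10 gives roughly 2, 18 and 180 Hz. Even the unplasticised material therefore has over a decade of conduction-dominated response above 0.1 Hz. Your discs will have resistances of roughly 13 GΩ, 1.3 GΩ and 130 MΩ, so the smallest conduction current is about 80 pA, comfortable for a dielectric analyser.

Ions accumulating at the gold could distort the low-frequency end, but your thick, resistive discs work against that. A rough interfacial capacitance of 0.1–1 µF contributes only about 2–16 MΩ of reactance at 0.1 Hz, lowering the real conductivity of even your best conductor by less than 2%. It would have to be nearer 10 nF to halve the reading at that last point, which is unlikely with coated faces, and you would still have a plateau at higher frequencies.

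At 120 °C, expect plateaus near 10⁻¹¹, 10⁻¹⁰ and 10⁻⁹ S/cm, recovering the true tenfold and hundredfold increases. Each curve will turn upwards at higher frequency, very roughly from a few hertz, tens of hertz and hundreds of hertz respectively, so the 0% plateau will be shortest and is best read at the lowest frequencies. The dielectric loss will vary as 1/f across each plateau. The apparent real permittivity may climb well above 10 at the bottom of the sweep, especially at 20%, but that early electrode polarisation should leave your extracted conductivities intact.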